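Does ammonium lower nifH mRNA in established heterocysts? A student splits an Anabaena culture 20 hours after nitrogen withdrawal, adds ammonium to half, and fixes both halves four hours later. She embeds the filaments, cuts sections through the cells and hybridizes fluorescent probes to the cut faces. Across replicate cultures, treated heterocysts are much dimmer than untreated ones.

Probes report only the RNA that they can reach.

**When would dim heterocysts call for later sampling?** Intact, ethanol-permeabilized heterocysts can go blank near 24 hours and label again near 48, probably because the new envelope temporarily excludes probes.

**Does that apply here?** No. Sectioning exposes the cytoplasm, so these probes never have to cross the envelope.

**How should she proceed?** She should subtract background from matching unprobed heterocyst sections and compare culture means as usual. If the difference remains, she can report less nifH mRNA after ammonium addition, without a later harvest.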